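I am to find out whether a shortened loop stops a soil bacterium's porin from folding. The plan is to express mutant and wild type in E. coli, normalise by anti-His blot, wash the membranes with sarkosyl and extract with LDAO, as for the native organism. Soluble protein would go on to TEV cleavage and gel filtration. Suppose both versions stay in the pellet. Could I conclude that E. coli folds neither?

Unequal expression is the obvious worry, but normalising by blot covers that. What bothers me more is that I would be judging the protein's original state after processing it. Whenever a treatment precedes a test, the result may reflect the treatment, and a procedure validated in one host needn't be harmless in another.

My treatment is the sarkosyl wash, and my test is solubility in LDAO. If the wash reduces extraction, I will underestimate folded protein, and might abandon a perfectly usable expression system. The wild type offers no protection, since it gets the same wash.

So I couldn't draw that conclusion. Sarkosyl can leave a recombinant porin insoluble in detergent that would otherwise extract it, even when the native protocol works. Nobody knows why, and with evidence from just one porin, it remains a suspicion for mine.

I'll split each membrane preparation, omit sarkosyl from half, and try 5% Elugent and 1% SB3-14 alongside LDAO, blotting equivalent amounts of all washes, extracts and pellets. I'll check cleavage in each detergent too, as SB3-14 can stop TEV. Then I'll judge folding on purified protein, by gel filtration and by unheated versus boiled gel samples.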